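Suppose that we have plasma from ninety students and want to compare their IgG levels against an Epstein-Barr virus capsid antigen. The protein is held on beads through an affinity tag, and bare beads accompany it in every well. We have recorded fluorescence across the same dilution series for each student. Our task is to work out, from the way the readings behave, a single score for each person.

At reciprocal dilution d, model the signal after bare-bead subtraction as

y = H / (1 + (d/E)^s),

where H is plateau height, E is EC50 and s is slope.

If antigen alone fixed H, extra antibody would only increase E. Plasma plateaus, however, can differ by orders of magnitude, so inspect the unscaled curves first.

Now divide H by 100. Every reading falls a hundredfold, but the midpoint remains at d = E. Individually fitted EC50s are therefore blind to height.

Two quantities retain it. When d is well below E, y approaches H, so a near-plateau reading distinguishes students. Also, the integral of y over log d equals H multiplied by a factor that depends on position and slope.

With unequal plateaus, then, use trapezoidal area over fixed log-dilution limits, or log(antigen signal / bare signal) near 1/100. Dilute further if bright samples share a ceiling.

This algebra neither explains the heights nor proves them proportional to concentration, and experimental support is limited. Verify the scores by Spearman correlation with an independent quantitative assay.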